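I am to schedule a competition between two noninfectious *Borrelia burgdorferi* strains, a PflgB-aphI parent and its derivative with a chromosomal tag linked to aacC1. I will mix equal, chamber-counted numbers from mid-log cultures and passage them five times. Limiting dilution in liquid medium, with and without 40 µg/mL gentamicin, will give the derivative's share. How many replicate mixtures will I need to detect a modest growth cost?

Unequal starting cultures would be the usual concern, but these are matched for number and growth phase. What I haven't justified is treating the parent as a zero in my assay, although it has been engineered too.

A stock's earlier modifications can reach into functions nobody meant to change, and the experiment inherits the consequences. I remember that host-directed antivirals can fail in mice lacking interferon receptors, possibly because the drugs need that pathway. More mice would only repeat the misleading answer.

My stock has an addition where those mice have a loss. If its cassette lets it grow in gentamicin, I will count parents as derivatives. The derivative's share will look high and steady, hiding a real cost however many mixtures I run.

PflgB-aphI is known to do this, although the mechanism is unsettled. It can shift the minimum inhibitory concentration from about 20 to 80 µg/mL, so 40 cannot separate my strains. I need at least 80, just as I would when selecting the derivative originally. I'll reserve the first ten days for duplicate twofold titrations of both competitors and an unmarked control, checking motility after four days and colour several days later. Once a dose stops the parent and spares the derivative, I'll run pilot mixtures at that dose and calculate replicates from their variance.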